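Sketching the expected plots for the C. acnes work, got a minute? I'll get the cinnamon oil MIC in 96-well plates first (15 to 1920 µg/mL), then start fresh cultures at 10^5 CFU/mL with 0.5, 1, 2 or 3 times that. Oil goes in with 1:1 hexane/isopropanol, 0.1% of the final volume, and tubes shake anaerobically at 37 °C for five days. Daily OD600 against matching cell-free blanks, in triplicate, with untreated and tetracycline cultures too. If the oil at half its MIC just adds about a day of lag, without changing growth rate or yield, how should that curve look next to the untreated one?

At 10^5 CFU/mL, I'm starting well below what OD600 can detect, so even untreated cultures will look flat initially. Assuming a rough doubling time of five to six hours, I'd expect measurable turbidity around day two and a plateau around days three to four. That leaves room to see a one-day delay.

Could the solvent cause inhibition that I'd credit to the oil? There is only 0.05% each of hexane and isopropanol. Isopropanol generally needs percent levels to inhibit growth, and much of the hexane should enter the headspace with shaking. I wouldn't expect anything approaching a day's delay, and a solvent-only tube would confirm that. Oil droplets could also scatter light, but the matching cell-free blanks should remove most of that contribution.

So I'd draw the half-MIC curve as the untreated curve shifted about one day to the right, with the same baseline, steepness and final plateau. It should rise around day three and catch up around days four to five, with each reading resembling the untreated reading from the day before. If the strain grows slowly, it may still be catching up on day five, which would not mean a lower yield.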